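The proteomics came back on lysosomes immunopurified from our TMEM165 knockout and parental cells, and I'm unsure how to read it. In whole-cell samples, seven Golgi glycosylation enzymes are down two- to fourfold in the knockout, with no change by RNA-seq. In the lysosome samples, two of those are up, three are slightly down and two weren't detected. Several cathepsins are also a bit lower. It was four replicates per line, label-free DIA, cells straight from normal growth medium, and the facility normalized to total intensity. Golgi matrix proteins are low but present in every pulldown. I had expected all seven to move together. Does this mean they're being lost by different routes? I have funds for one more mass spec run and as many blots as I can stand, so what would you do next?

No, one route could produce all of this. Lysosomal abundance reflects both delivery and destruction, so a rapidly digested enzyme can look unchanged, lower or absent. Golgi carryover also contributes signal that falls with whole-cell levels, and lower cathepsins could reflect either normalization or altered lysosomes, which may still digest protein.

First, renormalize the existing data to a panel of lysosomal membrane proteins, and compare each enzyme's pulldown-to-input ratio with those of the Golgi matrix proteins. Treat the undetected pair as unknown.

Next, blot three or four enzymes, covering each pattern, in lysates and lysosomes from both lines, with and without 24 hours of leupeptin (100 µM) with E-64d and pepstatin A (10 µM each). Recovery in the knockout supports lysosomal loss. Keep the low-molecular-weight region and take long exposures, since fragments can reveal delivery in untreated cells. Bafilomycin A1 (100 nM for 6 to 16 hours) is an extra check on lysates, but long treatment may hold enzymes in the Golgi, so rescue alone won't show where they normally go. For any that don't recover, try 10 µM MG132 for 6 hours and blot concentrated medium, since many Golgi enzymes are cleaved and shed. Also try about 1 µM MnCl2 for a day or two, as rescue would suggest a shared cause in Golgi manganese deficiency.

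I'd then spend the run on lysosomes from both lines with and without the protease inhibitors, using four replicates, matched inputs and an untagged pulldown control. Leave out bafilomycin, which could reduce the delivery you want to measure. Enzymes sharing the lysosomal route should accumulate more in treated knockout lysosomes than in treated parental ones, though the inhibitors don't work equally well in every line, so a negative result is inconclusive.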